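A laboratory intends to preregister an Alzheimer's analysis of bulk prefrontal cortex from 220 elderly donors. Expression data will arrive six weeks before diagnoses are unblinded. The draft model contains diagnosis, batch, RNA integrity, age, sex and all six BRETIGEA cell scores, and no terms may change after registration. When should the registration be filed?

The timetable could commit the laboratory to composite variables before anyone has looked inside them. A composite can always be computed, even from ingredients that share almost no signal, so a successful pipeline run will give no warning.

Filing the present draft would probably lock in one such variable, the oligodendrocyte progenitor (OPC) score, and forfeit the chance to remove it. Its effect on the final gene list is uncertain.

BRETIGEA's OPC markers show an unexplained lack of agreement in aged cortex, with median correlations near 0.1 rather than the other types' 0.4–0.8. Use the blinded weeks to measure pairwise correlations among each type's top 100 markers. Also correlate estimates across 100 random draws, using 50 of the top 500 markers, or 25 of 250 for OPCs. File after these checks and before unblinding, expecting to drop OPCs as incoherent and unstable and register the other five.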